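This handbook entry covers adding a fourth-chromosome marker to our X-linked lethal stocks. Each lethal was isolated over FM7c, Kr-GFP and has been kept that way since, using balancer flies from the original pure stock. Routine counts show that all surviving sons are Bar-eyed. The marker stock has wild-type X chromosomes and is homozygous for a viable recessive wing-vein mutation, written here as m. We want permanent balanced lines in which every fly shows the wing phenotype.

This construction fails with the Tubby-marked FM7-A, an X;4 translocation whose essential X tip and rDNA lie on an unmarked fourth chromosome. Its males need that fourth and cannot become homozygous for another. Our lethals have only been kept over FM7c, which carries its own X tip, so use ordinary crosses and Mendelian expectations.

1. Cross lethal/FM7c virgins to m/m males. This gives every offspring one copy of m.
2. Collect Bar sons, Bar virgin daughters and non-Bar virgin daughters separately. The non-Bar daughters carry the lethal, while the other two groups supply the balancer.
3. Cross the non-Bar daughters to their Bar brothers. All the resulting daughters receive FM7c from their fathers, and about a quarter are m/m.
4. At the same time, cross the Bar daughters from step 2 to males from the marker stock. About half the Bar sons will be m/m. Keep these, because they will father the final lines.
5. Collect about a dozen virgins showing the wing phenotype from step 3, which means screening roughly fifty daughters. You need several because only about half carry the lethal, and they look like those that do not.
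6. Mate each virgin in her own vial to males from step 4. Separate vials let you judge each mother's X by her sons.
7. Keep lines that produce plenty of Bar sons and no non-Bar sons, since this shows that the lethal is present. It passed through an unbalanced female in step 3, so also confirm any linked markers you need.
8. Intercross heterozygous Bar daughters and Bar sons within each retained line, and check wings in the next generation. Both parents are m/m, so the marker is fixed and needs no further selection.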